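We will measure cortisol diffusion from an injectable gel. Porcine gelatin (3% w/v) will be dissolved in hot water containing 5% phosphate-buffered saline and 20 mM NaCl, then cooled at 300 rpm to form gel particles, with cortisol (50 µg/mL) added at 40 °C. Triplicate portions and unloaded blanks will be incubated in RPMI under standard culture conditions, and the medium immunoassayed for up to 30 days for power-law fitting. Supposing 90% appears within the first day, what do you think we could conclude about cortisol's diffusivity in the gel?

I first need the gel to outlast the measurement. Uncrosslinked 3% porcine gelatin melts at roughly 30 °C, and standard culture conditions mean 37 °C. A small portion warms through in minutes, so the particles should melt and mix into the RPMI over minutes to hours, against a planned 30 days.

How fast would diffusion be if the gel survived? In something 97% water, I'd estimate roughly 4 × 10⁻⁶ cm²/s for cortisol. That empties a 100 µm particle in seconds and releases 90% from a 3 mm layer in about five hours. An intact gel and a melted one could therefore give the same first-day result.

Saturation wouldn't slow either process, since 50 µg/mL is already below cortisol's solubility of roughly 300 µg/mL before dilution.

I'd conclude that you could say essentially nothing about diffusivity in the gel. The 90% would most likely be cortisol recovered from melted gelatin, and a power-law fit, which applies to roughly the first 60% of release, would have no diffusional meaning. I'd confirm melting with a blank at 37 °C, then use a crosslinked gel, or work well below the melting point, with a defined thickness and sampling over minutes to hours.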